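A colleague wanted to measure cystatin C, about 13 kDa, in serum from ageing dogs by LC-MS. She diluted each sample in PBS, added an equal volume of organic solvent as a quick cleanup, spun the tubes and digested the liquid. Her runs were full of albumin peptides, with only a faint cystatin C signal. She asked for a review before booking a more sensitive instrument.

She should first replace the PBS with pure water. Acetonitrile can precipitate abundant proteins while leaving small ones dissolved, but added salt makes the small ones drop out at lower solvent percentages, which can erase the separation. Her 50% solvent is also too low, since albumin needs about 60% acetonitrile to clear well.

She should mix 50 µL of serum with 50 µL of water, then add 150 µL of acetonitrile. After 10 minutes of bath sonication at 20 °C and 10 minutes at 12,000 × g, she can vacuum-dry the supernatant for digestion. Urea should stay out, because acetonitrile already partly unfolds proteins and urea may keep albumin dissolved.

The evidence on salt is qualitative, and dog serum needs its own check. She should try 45–70% in five-point steps, examining pellets and supernatants by stained gel and cystatin C immunoblot. The lowest percentage that clears albumin and retains the target wins. If none does, more water comes next. Spiking intact protein before and after precipitation will give her the recovery.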